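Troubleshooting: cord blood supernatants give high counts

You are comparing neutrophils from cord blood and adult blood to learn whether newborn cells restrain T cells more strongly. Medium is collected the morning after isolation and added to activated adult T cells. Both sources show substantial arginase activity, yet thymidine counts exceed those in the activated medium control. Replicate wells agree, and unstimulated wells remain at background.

Run a conditioning time course for both sources before comparing their suppressive strength. Adult neutrophils release a small T cell stimulant within minutes, while arginase takes about 48 to 72 hours of conditioning to dominate. Next-morning medium can thus raise counts severalfold with nothing wrong in the assay. Repeating the enzyme measurement will not help, because it shows capacity under optimized conditions, and carried-over enzyme may act too slowly to prevent division.

1. Plate each source at matched densities spanning 0.25 to 5 million cells/ml, in medium with 150 µM arginine and dialyzed serum. The sparsest cultures may not suppress even after three days.
2. Give half the cultures 1 mM nor-NOHA immediately. Set up inhibitor-only and arginine-free controls too.
3. Remove supernatants after 30 minutes and 24, 48 and 72 hours. Match these times carefully between sources, since timing can reverse the result.
4. Assay arginine on collection and again after T cell culture, remembering that growing T cells also use it.
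5. Stimulate T cells in each supernatant for 48 hours, then label with thymidine for 16 hours. Divide by counts from the same T cell donor's activated medium control, and verify increases by dye dilution.
6. Take the inhibited curve as the available stimulation and its distance from the untreated curve as the arginase effect. Compare sources on both, and on when the untreated curve drops below control.
7. Confirm any suppression using a second inhibitor or 500 to 1,000 µM arginine. Rescue should exceed control if the stimulant is present.

The evidence behind this schedule is slim, and cord cells may behave differently, so rely on their own curve. Isolate both sources identically, because activation during handling may promote release of the factor. It remains unidentified and could supply a nutrient lost in dialysis, so try complete serum before generalizing the size of the boost.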